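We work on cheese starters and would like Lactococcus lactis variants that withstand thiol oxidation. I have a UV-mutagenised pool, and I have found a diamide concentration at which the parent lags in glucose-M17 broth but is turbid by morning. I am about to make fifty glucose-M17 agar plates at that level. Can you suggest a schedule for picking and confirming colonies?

Hold off on the fifty plates until you have titrated diamide on agar. Overnight turbidity does not mean that one cell can grow at that concentration. The culture probably consumes the compound before resuming growth, whereas a plated cell is continually resupplied from the surrounding gel.

Make fresh plates with 0, 2.5, 5, 10, 15 and 20% of your broth concentration, and spread the pool with exactly the handling and density you plan to screen. This range comes from heat-shocked Bacillus subtilis and is only a first guess for Lactococcus. Keep the steps close, because half a good dose can allow satellites and twice it can allow nothing. Take the level that gives clean, separate colonies at about 40 hours. If growth is confined to the control, shift downward, and if every plate is crowded, shift upward.

Then scale up, picking onto diamide-free agar at around 16, 24 and 40 hours. Confirm each isolate by its broth recovery time against at least three parental wells at equal inoculum. Assess cheesemaking performance separately.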